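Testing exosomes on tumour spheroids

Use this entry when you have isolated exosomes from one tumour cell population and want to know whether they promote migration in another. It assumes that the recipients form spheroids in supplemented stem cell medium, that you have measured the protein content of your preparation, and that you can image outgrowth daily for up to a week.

1. Plan suppression and add-back from the beginning, because the recipients' own exosomes and the medium's growth factors can mask simple addition.
2. Titrate GW4869, trying 10–20 µM. Require viability throughout, since dying cells also migrate less.
3. Verify reduced vesicle release per cell, or there is nothing to replace.
4. Cross continuous inhibitor or matched DMSO with donor exosomes (10 µg/mL protein, at plating and every 48 hours) or plain liposomes, to separate their effects.
5. Compare the two inhibited groups first, normalised to starting area, because restored migration reveals activity that addition alone can miss.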